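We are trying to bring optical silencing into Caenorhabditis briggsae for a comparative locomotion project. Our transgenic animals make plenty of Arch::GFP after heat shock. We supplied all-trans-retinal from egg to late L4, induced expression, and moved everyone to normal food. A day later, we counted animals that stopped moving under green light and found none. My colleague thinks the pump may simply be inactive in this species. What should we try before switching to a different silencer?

Test retinal delivery before blaming the species. In C. elegans, your schedule would also be expected to fail. There, unbound retinal seems to become scarce within approximately 6 hours of withdrawal, while heat-induced Arch takes approximately 12 to act fully. The resulting protein fluoresces but has little chromophore.

Start by placing your day-old induced animals on bacteria with 500 µM retinal for at least 3 hours. If light now stops them, the pump works in C. briggsae.

Then induce three fresh groups, giving one retinal throughout, one retinal only before heat shock, and one none. Hold them in darkness at 20°C, and score at 12 and 24 hours with a 550 nm intensity series reaching about 16 mW/mm². Judge the tool by the first group. In C. elegans, a full day of feeding after induction loads Arch well enough to last another day without supplement.

Those timings are tentative even in C. elegans and may shift in your species. Try later time points and longer refeeding before giving up, and remember that moving animals may still be weakly silenced.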